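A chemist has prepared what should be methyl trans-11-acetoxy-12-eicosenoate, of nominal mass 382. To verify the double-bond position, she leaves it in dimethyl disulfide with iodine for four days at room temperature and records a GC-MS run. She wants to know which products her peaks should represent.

Simple addition predicts 382 + 94 = 476. However, an allylic acetate can depart, probably leaving a cation that accepts sulfur at either end. Losing acetate (59) and gaining SMe (47) therefore gives two alkenes of mass 370, substituted at C11 or C13. Further addition is sluggish, so tris(methylthio) products at 464 remain minor. She should therefore assign the 370 pair first, recognizing that it locates only the C11 to C13 unit.

Hydroxyl leaves less readily, so the free alcohol mainly gives the ordinary bis(methylthio) adduct. Acid hydrolysis destroys that adduct, and thioethers again predominate.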